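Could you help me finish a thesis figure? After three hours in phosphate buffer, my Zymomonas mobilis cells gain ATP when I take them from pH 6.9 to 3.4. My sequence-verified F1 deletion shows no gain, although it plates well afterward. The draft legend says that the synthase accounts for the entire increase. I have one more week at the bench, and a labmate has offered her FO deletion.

Accept her strain, because an FO deletion can metabolize normally yet still gain ATP after acid. Your F1 mutant might lack substrate-level production when starved, which neither colonies nor sequencing would reveal.

Divide each of the three starved strains among acid, mock and 5 mM glucose. Compare mock-corrected ATP increases per biomass, starting with glucose. Subtract a mutant's acid response from wild type only if its glucose response is normal, leaving any residual unexplained. Until then, write “consistent with synthase activity, although general metabolic impairment has not been excluded.”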